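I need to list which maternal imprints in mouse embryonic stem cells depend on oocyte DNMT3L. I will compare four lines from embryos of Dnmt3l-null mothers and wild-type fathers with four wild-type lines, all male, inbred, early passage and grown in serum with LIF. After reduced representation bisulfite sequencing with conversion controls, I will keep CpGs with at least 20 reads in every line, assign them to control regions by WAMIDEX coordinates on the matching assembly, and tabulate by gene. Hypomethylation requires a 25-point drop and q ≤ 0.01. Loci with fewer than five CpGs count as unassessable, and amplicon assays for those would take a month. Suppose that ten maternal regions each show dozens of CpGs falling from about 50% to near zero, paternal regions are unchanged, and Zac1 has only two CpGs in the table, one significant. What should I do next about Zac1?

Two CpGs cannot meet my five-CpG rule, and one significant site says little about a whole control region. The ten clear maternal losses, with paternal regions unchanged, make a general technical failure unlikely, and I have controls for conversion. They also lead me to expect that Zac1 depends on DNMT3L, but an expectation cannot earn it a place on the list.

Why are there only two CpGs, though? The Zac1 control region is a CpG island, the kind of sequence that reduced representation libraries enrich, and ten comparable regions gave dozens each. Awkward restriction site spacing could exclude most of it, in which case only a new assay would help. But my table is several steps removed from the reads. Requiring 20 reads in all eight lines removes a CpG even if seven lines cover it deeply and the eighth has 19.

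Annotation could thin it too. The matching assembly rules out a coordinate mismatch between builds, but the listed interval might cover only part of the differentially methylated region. Where would the remaining CpGs have gone in that case? Any site beyond a listed end, or between two entries for the same locus, would have been dropped however deeply it was sequenced. A well-covered imprint could then look like a coverage failure. I cannot tell from two rows whether that happened, but the genome-wide calls can tell me in an afternoon, against a month for amplicons.

I will plot all covered CpGs within, between and about 2 kb beyond the Zac1 entries, significant or not, showing each line's depth so that losses to the 20-read rule are visible too. If an adjoining run is about half methylated in the wild-type lines and nearly unmethylated in those from null mothers, I will merge or extend the boundaries to the end of that run. I will then score all eight lines over that one region with my existing thresholds. Choosing boundaries from these same data could exaggerate the loss, so the catalogue-based result will appear beside the revised one. Zac1 counts as unassessable only if it still lacks five qualifying CpGs after this search.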